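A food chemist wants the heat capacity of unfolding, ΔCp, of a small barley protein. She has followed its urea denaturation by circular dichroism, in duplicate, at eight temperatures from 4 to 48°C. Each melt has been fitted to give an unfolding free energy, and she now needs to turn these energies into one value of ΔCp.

Each ΔG assumes two states. With constant ΔCp, integrating from the stability maximum Ts gives ΔH = ΔHs + ΔCp(T − Ts) and ΔS = ΔCp ln(T/Ts), in kelvin. Hence ΔG = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], whose second derivative is −ΔCp/T.

If two-state behavior fails on cooling and apparent ΔG levels off, fitting everything reduces the curvature, and therefore ΔCp. Wild-type E. coli RNase H levels off below 15°C, but other proteins need testing individually. She should fit without her coldest points, extrapolate, and restore them unless they deviate systematically beyond replicate and prediction uncertainty.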